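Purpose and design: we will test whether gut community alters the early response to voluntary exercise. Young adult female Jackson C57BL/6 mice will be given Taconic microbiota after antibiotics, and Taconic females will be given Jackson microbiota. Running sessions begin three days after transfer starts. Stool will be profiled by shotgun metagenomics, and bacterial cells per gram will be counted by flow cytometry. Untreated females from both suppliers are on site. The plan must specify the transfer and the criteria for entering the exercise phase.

**Transfer route.** We will co-house recipients with donors. Jackson recipients resemble a Taconic cage mate after about one day. Gavage, whether faecal or caecal, takes about a week, so running would begin while the community was still assembling.

**Procedure.** After baseline stool collection from both colonies, recipients will drink ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) for seven days, then plain water for one. Each will join one untreated, age-matched female donor in a fresh cage with autoclaved bedding, food and water. We will sample after one and three days, then weekly. Pairs in all groups will share a home cage for at least two weeks, because persistence after earlier separation is unknown.

**Pilot.** Both directions will first be followed for four weeks. Antibiotics do not guarantee an opening for incoming bacteria, and gavage can succeed one way while leaving almost no trace in reverse. Whether co-housing avoids this is untested. The day-three start is therefore especially provisional for Taconic recipients.

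**Entry criteria.** Cell counts will not qualify an animal. Like total 16S copies, they measure load, which can recover through regrowth of survivors alone. An antibiotics-only group will show that background.

From untreated animals' metagenomes, we will calculate for each taxon:

Score = log2(donor abundance / recipient abundance) + log2(donor prevalence / recipient prevalence).

Donor markers require a score above 4 and adjusted differential-abundance P below 0.05. Scores below −4 define native markers. These cutoffs come from amplicon data, so we will check that they separate our untreated colonies. Recipients qualify when their donor-marker count approaches that of donors and few native markers remain.

**Continued checks.** We will compare unweighted UniFrac distances to concurrent untreated controls from both colonies throughout, since early resemblance may weaken. Nonsignificance will not be reported as equivalence. A direction that fails will be reported as a failed transfer and will support no conclusion about exercise.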